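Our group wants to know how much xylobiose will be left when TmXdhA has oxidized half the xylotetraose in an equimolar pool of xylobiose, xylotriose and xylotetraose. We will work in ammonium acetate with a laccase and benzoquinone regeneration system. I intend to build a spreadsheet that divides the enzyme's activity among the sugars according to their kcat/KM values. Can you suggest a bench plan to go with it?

Expect more leftover xylobiose than that spreadsheet will give you. The constants put the longer xylo-oligosaccharides less than twofold ahead, but in a shared reaction TmXdhA consumes them severalfold faster than xylobiose. You therefore need a time course of the pool itself, and separate curves cannot substitute for it.

Make 250 µL reactions containing 5 mM of each sugar, 0.2 mM benzoquinone, 3.75 mU TmXdhA and 11.25 mU laccase in 10 mM ammonium acetate at pH 5.5. For comparison, give each sugar its own reaction with a third as much of both enzymes. Shake triplicates at 400 rpm and 30 °C, and withdraw aliquots after 1, 3, 7 and 24 hours.

Measure all the sugars and acids against standards, using hydrophilic interaction chromatography with evaporative light scattering detection. Avoid mass spectral peak ratios, which exaggerate conversion.

Find the pool samples on either side of half conversion of xylotetraose, repeating with closer sampling if necessary. Read off the xylobiose remaining at that point, and put that value in your spreadsheet.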